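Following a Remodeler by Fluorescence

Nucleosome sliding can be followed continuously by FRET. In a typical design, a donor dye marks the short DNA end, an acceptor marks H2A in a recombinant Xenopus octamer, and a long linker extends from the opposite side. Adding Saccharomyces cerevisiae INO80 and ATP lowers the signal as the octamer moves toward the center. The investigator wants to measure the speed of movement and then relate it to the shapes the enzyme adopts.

Common practice is to label whichever octamer the laboratory stocks, which overlooks the strong influence of histone species. Yeast INO80 can be expected to move its own nucleosomes some 45 times faster than those of Xenopus. The frog substrate also conceals the ATPase lobe closure and extra DNA unwrapping that accompany binding of an ATP analog. A linker-length control gives no warning, because short linkers inhibit sliding on both.

Build the labeled octamer from yeast H2A, H2B and H3. Xenopus H4 is a validated replacement for yeast H4, which is difficult to obtain in bulk. Exchanging only the dimers, or only H3, leaves a deficit of around sevenfold.

Compare the two octamers with DNA and dye positions held constant, using 10 nM nucleosomes and saturating enzyme, typically 40 nM. Cool both reactions to 10°C if the early signal is lost during mixing. Convert the signal to fraction remodeled and fit y = p + (y0 − p)exp(−kt), with starting value y0, plateau p and rate constant k. Carry the matched substrate into any structural work. The effect is established for one remodeler on artificial positioning DNA, so other enzymes need their own comparison.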